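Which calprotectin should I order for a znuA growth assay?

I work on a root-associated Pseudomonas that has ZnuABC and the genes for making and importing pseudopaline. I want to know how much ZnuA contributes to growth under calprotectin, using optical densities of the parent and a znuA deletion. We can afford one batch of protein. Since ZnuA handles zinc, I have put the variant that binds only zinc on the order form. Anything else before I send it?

A result from that variant could make ZnuA look important even if it is dispensable against native calprotectin. The variant leaves manganese and iron free, and these appear to hinder zinc uptake by broad-spectrum metallophores, pushing cells onto the direct importer. Order wild-type protein and run doses from no inhibition to strong inhibition of the parent. For each strain, divide blank-corrected density with protein by density without to get R, then report 1 − R(mutant)/R(parent) per dose. The interference is inferred from limited staphylococcal evidence, so checking it in Pseudomonas would mean comparing the proteins side by side.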